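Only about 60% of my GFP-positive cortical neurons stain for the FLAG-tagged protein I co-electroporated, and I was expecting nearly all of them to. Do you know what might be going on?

My best bet is that FLAG staining is missing the weaker expressers, since GFP is much easier to detect. Check whether the negatives are mostly dim green cells. If so, titrate the antibody, shorten fixation, and try citrate retrieval (recovering GFP with an antibody) or tyramide amplification. If staining fades toward the section's center, use thinner sections, 0.3% Triton and 48 hours in primary.

If the FLAG plasmid is much larger, it may travel less far from the ventricle and miss earlier-born cells. Check whether the negatives, even dim ones, sit farther from the pia. If so, match plasmid sizes.

If bright cells are negative too, suspect poor expression or protein turnover. Use CAG for both plasmids, since CMV expresses poorly in maturing cortical neurons, and mix at about 3:1 molar, FLAG to GFP. Good overlap two days after electroporation that falls later suggests silencing, degradation or toxicity.

Failing that, switch to 3xFLAG, or link the protein to GFP with P2A.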